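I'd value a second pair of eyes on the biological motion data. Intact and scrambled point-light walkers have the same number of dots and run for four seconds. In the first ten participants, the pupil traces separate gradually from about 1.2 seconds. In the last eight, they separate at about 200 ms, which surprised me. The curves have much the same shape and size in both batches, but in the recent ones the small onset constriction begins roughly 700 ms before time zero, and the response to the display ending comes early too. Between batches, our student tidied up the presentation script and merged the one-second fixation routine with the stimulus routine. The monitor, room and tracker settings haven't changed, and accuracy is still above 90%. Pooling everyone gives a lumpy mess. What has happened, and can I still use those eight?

Almost certainly, the merged routine now sends the onset marker at the wrong time, and the eight are recoverable. Everything appears a second early, so time zero is a second late. A marker at fixation onset would do the opposite, so look for a fixation delay counted twice.

1. Confirm the offset from both scripts and their logs, checking that it is constant across trials.
2. Move time zero earlier by that amount and re-extract from the raw recordings.
3. Recompute baselines and trial rejection, since the current baselines fall during the stimulus.
4. Check that constriction starts near 300 ms in both batches, then pool and report the correction.

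If the logs are inadequate, use display offset minus four seconds. Fix the script before testing anyone else.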